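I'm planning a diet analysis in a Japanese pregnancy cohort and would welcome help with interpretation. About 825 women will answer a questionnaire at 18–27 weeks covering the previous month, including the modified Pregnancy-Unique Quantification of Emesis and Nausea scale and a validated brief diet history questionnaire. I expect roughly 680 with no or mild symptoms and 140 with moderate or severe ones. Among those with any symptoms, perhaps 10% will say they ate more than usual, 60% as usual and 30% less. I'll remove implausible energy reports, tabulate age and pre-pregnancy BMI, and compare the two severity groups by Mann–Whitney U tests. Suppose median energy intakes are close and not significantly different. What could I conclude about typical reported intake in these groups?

The first thing I would weigh is whether women who eat more to ease their nausea could offset those who eat less. On your figures, reducers outnumber increasers three to one, so for the mean to cancel, each increase would have to be about three times as large as each decrease. Medians and ranks are also fairly insensitive to a few large increases. As a rough illustration, changes of 300 kcal in either direction would lower average intake by 90 kcal without the increasers and by 60 kcal with them. That offset is small, and it applies partly to your comparison group too, which includes mildly symptomatic women. Those who eat more also belong in their severity group, so including them does not distort its typical intake.

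Reporting error is the other consideration, because it cancels only if it is similar in both groups. A brief questionnaire relies largely on frequencies and standard portions, so it may miss smaller servings in nauseated women, and removing implausibly low reports may discard some real poor eaters. Losing a handful of 140 women would barely move the median, however, and you can check by counting exclusions per group and rerunning with them included. Your age and BMI table will show any imbalance large enough to suggest different underreporting. Missed portion changes matter mainly for claims about actual intake.

You could reasonably conclude that typical reported energy intake in mid-pregnancy was similar in the two severity groups. Base that on the median difference and its confidence interval. Assuming a standard deviation of around 450 kcal, the interval would be roughly 100 kcal per day either side, enough to exclude a large gap but not a modest one. The finding would not show that energy retained after vomiting was equal, that first-trimester intake was unaffected, or that no individual women ate substantially less.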